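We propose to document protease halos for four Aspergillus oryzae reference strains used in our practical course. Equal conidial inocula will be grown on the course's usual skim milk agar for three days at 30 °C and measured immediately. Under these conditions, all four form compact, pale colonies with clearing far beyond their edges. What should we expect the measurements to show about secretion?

Any measurement of a zone around a living source invites the question of whether the source will catch up with it. If it does, the visible zone reflects growth as much as output. Fast-spreading A. oryzae can erase its apparent halo this way, and then needs time in the cold for digestion to move ahead.

That problem requires the colony to keep pace with the clearing. These strains leave their clearing well out in front, on the same medium and schedule as proposed. I would expect readily measurable halos, with substantially wider ones roughly indicating more secreted activity. Refrigeration is unnecessary here, and I support measuring on day three as written.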